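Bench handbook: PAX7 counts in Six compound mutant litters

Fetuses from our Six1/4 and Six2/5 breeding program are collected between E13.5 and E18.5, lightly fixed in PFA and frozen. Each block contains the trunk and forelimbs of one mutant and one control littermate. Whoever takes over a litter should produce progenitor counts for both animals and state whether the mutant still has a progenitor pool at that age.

Judge the stain by its performance in the mutant. Losing SIX proteins may reduce PAX7 in each cell, so citrate and Triton can give bright controls and blank mutants even when progenitors remain. Steps 2 to 4 matter most.

1. Rehydrate 10–12 µm sections in PBS. Choose levels containing back muscle, because animals lacking Six1 and Six4 have no limb muscle in which to test detection.
2. Assign adjacent mutant sections to citrate alone, acetone alone or both, since it is unsettled whether acetone should replace citrate. Give each a no-primary control to expose background.
3. For citrate retrieval, heat at pH 6 and 95°C for 15 minutes to unmask epitopes, then cool for 20 minutes.
4. **For acetone treatment, immerse at −20°C for 10 minutes, then air-dry for 10 minutes.** Do this after citrate when combining them. It can reveal weakly positive nuclei that routine processing misses.
5. Block for 1–3 hours at room temperature in 5% horse serum with 0.5% Triton to limit nonspecific binding.
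6. Incubate with primary antibody overnight at 4°C, wash, and add secondary for 45–60 minutes at room temperature.
7. Select the treatment with the best specific nuclear signal in mutants and run both genotypes through it, because comparisons require identical processing.
8. Stain for myosin and divide counts by muscle area, so that smaller muscles do not distort the comparison. Record intensity separately.
9. Before accepting a zero, confirm detection in mutants at another age or site. Check MYOD and myogenin or a lineage reporter too, because cells may have differentiated or merely lost PAX7. Until then, record "no PAX7-positive cells were detected under these conditions."

Support for acetone is narrow and qualitative, and reduced PAX7 per cell is an inference, so rely on your own comparison. Acetone can also harm other epitopes and fluorescent reporters, so check each one you use.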